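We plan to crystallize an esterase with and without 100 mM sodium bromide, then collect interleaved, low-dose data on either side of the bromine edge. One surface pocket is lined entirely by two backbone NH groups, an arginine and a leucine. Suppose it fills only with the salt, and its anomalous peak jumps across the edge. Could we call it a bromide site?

Radiation damage is the usual objection to comparing datasets, but your low, interleaved doses make it an unlikely source of the jump.

A subtler issue is that you would be naming an occupant after testing only for what you supplied. That can fail when a trace contaminant binds the same groups more tightly. It is probably why a histidine and carboxylate site that fills only with manganese salt can hold much zinc, while still giving a convincing manganese jump.

For zinc to compete, though, it needs atoms that can donate an electron pair. Your pocket offers hydrogen-bond donors, a positive charge and a hydrocarbon wall. Those suit an anion and give a metal cation nothing to coordinate, so measurements at the zinc edge would add nothing.

Yes, you could call it bromide. Collect the two datasets as planned, calculate anomalous maps with the same phases and resolution, and place bromide at the peak. Refine its occupancy, since surface halide sites are often only partly filled.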